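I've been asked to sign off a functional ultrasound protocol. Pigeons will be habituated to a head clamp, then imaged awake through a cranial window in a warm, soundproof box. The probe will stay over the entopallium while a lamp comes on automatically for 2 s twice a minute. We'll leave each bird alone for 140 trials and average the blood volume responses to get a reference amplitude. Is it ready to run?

The word "awake" is an assumption here, since nothing in the procedure sustains it. When events are repetitive and carry no consequences, a comfortable animal tends to stop attending, and the mean comes to describe a mixture of waking and sleep.

Habituated pigeons doze during passive viewing in MRI, which probably weakens their visual responses. I can't see why a quiet box would keep them livelier. Our reference amplitude could therefore be too low, although for ultrasound I have neither proof nor a size. An infrared view of the eyes during a pilot would settle it: I'd look for closures and for smaller responses during them.

I won't sign until that pilot is in the protocol, along with sessions in which the light brings a drink. Subject to ethical approval, water comes off the night before and goes back afterward. Each light brings about 0.2 ml to the beak tip for 1 s, whatever the bird does. Rigid fixation makes drinking motion negligible for MRI, but Doppler imaging is very sensitive to tissue movement, so I must inspect the frames around each sip.

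If those are clean and the eyes stay open, I'll adopt the water. Reward activity is no reason to drop it. I'll put a piezoelectric sensor under the jaw, stay within primary visual tissue, and define our reference as the response to a rewarded light.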